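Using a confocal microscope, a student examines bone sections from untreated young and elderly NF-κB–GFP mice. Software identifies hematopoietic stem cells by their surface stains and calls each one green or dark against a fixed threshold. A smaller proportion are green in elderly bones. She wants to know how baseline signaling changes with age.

Only cells still bearing stem cell markers get scored. Why does that matter?

Strongly activated old cells might differentiate and go uncounted, while weak activity misses the threshold. Positivity could therefore fall as signaling increases.

What should settle the direction?

She should assay fresh cells for endogenous phospho-p65, Il6 mRNA, IL-6R and TLR4, inferring a decrease only if these decrease.

When can she interpret the images?

She must first test reporter induction with LPS plus Pam3CSK4 and compare replating of green and dark stem cells. Retained induction and a larger green-cell deficit with age would suggest exit without proving it.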